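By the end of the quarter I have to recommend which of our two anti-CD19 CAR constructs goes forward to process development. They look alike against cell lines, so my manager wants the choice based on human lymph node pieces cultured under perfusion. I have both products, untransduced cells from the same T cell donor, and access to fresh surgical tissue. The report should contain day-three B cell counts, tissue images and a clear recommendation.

My ranking will rest on disappearing B cells, so I must limit the other ways they can disappear. With the customary collagen sponges, lymphocytes drift into the medium and viability suffers. I could end up choosing whichever construct sat in the leakiest chamber. Mounting in agarose is therefore my most important decision.

On arrival, I'll keep some of each node for baseline counts, viability and subsets. Each chamber gets four 3 mm cubes in 300 µL of 0.5% agarose at 40 °C, with no sponge. Once firm, the gel goes between the adaptors in 10 mL of medium. The pump will push and pull 3 mL at 1 mL/min, resting five seconds between strokes.

At 24 hours, matched chambers will receive one construct or untransduced cells, all labeled with CFSE. A 1:1 dose is total tissue cells times the B cell fraction, so eight million cells at 25% would call for two million T cells.

Should I free the tissue first? Pore size makes that tempting, but it is unnecessary. Small numbers of CAR T cells get in from the medium, enough to lower live B cells over the next 48 hours.

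On day three, I'll dissociate two cubes for Annexin V/DAPI and lineage staining, and section two to distinguish entry from surface sticking. I'll check retention as tissue cells/(tissue cells + medium cells) and express viability and subsets relative to the donor's baseline. Killing gets judged against the untransduced chamber.

I mustn't pick a winner from the images alone, since the better infiltrator may kill no better. The method also has only one laboratory's evidence behind it, so I'll pilot both mounts on shared tissue first. My recommendation will say that this assay is not known to predict patient benefit.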